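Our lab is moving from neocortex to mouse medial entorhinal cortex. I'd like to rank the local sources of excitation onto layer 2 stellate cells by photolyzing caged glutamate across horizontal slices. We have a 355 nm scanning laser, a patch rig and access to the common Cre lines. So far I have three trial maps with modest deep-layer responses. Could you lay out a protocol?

Build the protocol around briefly silencing parvalbumin (PV) interneurons. They respond to uncaged glutamate faster than excitatory cells and appear to block some of their spikes. The loss differs between layers, so it could change your ranking. Voltage clamp cannot reveal unfired inputs, and blocking GABA-A receptors invites epileptiform activity.

1. Inject PV-Cre mice with Cre-dependent eNpHR3.0 virus 2–4 weeks ahead. Expression extends only 0.5–1 mm, so check that it spans your grid.
2. Bathe slices at room temperature in ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Patch with cesium gluconate and hold near −60 mV.
3. Begin with 50 mW UV pulses of 0.3–0.8 ms. Space sites 100 µm apart and visit one every 5 seconds in pseudorandom order.
4. Add full-field 593 nm light through a dichroic that reflects yellow and passes UV. Turn it on 7 ms before each flash and off 60 ms after.
5. Record labeled PV cells in cell-attached mode, and raise the yellow intensity until uncaging no longer fires them. Everything else depends on this calibration.
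6. Map every stellate cell with and without yellow light.
7. Sum EPSCs with onsets at 3–25 ms, excluding earlier direct responses. Subtract spontaneous rate × mean amplitude × 22 ms.
8. Near −5 mV, check that silencing substantially reduces IPSCs starting at 2–10 ms and mostly spares later ones. Also check that the EPSC rate settles within about 10 ms of the flash, since a prolonged rise suggests polysynaptic recruitment.
9. Rank layers from the silenced maps and give each silenced-to-control ratio. Measure any normalizing spike counts under matching light.

The approach rests on limited somatosensory data, so your ratios will show whether it matters here. Even silenced maps remain lower bounds, because some PV cells lack opsin, other interneurons stay active and slicing severs axons.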